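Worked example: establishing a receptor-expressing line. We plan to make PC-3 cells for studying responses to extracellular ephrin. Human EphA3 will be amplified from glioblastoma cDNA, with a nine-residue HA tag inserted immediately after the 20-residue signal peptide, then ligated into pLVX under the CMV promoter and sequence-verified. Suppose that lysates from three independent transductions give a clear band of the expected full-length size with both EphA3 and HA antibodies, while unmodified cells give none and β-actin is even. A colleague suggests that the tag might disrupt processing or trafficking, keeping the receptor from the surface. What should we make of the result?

If these cells later failed to respond through EphA3 despite convincing blots, the unseen step would be delivery to the plasma membrane. A lysate pools surface receptor with receptor in the endoplasmic reticulum, Golgi and endosomes, so the colleague's suggestion is not formally excluded.

For the tag to cause that failure, it would have to block targeting, signal cleavage or folding for most of the receptor. The design makes this unlikely. The signal peptide is intact, including the residues just upstream of the cleavage site that matter most to signal peptidase. The nine added residues are not a hydrophobic anchor or a retention signal, and they sit ahead of the folded ligand-binding domain. This is the standard position for tagging a type I membrane protein. Detection with both antibodies at full length also argues against truncation or loss of the tag, although the gel could not resolve the roughly 2 kDa difference made by an uncleaved signal peptide.

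A second possibility is that strong CMV-driven expression overloads folding or promotes ligand-independent clustering and internalisation. Some intracellular receptor is likely, as with most overexpressed membrane proteins. It would defeat the purpose only if very little remained at the surface, and nothing here, such as prominent degradation products or inconsistent expression between transductions, points that way.

The result should be taken as good evidence that the transduced PC-3 cells reproducibly express full-length HA-EphA3, and the likeliest outcome is that a useful amount reaches the surface. There is no reason to redesign the construct. Anti-HA staining of live, unpermeabilised cells beside unmodified cells would confirm surface display directly, and the ephrin experiments can proceed, with phosphorylation of immunoprecipitated HA-EphA3 as a natural first readout.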